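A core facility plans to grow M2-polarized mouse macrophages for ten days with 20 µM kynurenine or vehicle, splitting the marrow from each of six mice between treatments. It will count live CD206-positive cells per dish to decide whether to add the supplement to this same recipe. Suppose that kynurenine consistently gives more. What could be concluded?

A metabolite will spend days with cells that can process it. In such cultures the compound added may receive credit for the work of something made from it. That may well happen here: macrophages convert kynurenine to quinolinate, the likely mediator of the slow CD206 rise. Anyone attributing the increase to kynurenine's known receptor, the aryl hydrocarbon receptor, would first need to block conversion and see whether quinolinate bypasses the block.

The facility, however, is choosing a recipe. Any conversion during the test will also occur in routine use, and the count is equally valid whichever molecule acts. The ordinary comparison is enough. Analyze the six pairs, report the gain with its confidence interval, and conclude that adding kynurenine increases the yield of CD206-positive cells under these conditions.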